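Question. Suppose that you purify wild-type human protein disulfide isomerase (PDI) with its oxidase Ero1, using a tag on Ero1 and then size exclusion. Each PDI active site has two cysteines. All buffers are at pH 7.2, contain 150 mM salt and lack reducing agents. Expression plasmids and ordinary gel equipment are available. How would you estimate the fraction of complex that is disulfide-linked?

Model answer. Carried-over reductant is the usual worry, but these buffers contain none.

More significant is a reactive group sitting beside the bond being counted. Whatever remains able to react during handling can consume the original form before measurement. Airborne drugs collected on untreated filters read low, probably because they degrade on the collecting surface itself.

Here one active-site cysteine bonds to Ero1, and the second, resolving cysteine can release it. Blocking with N-ethylmaleimide (NEM) doesn't prevent this, apparently because that cysteine stays buried until SDS unfolds the protein, and then attacks. A largely covalent complex can thus look largely noncovalent, whatever the NEM dose or time.

The wild-type gel therefore gives only a lower bound. I would first determine the partners' molar ratio on a reducing gel. I would also purify the complex with PDI's resolving Cys400 changed to alanine, treat both versions with 20 mM NEM for 10 minutes, and heat in SDS, requiring the linked bands to migrate alike. At equal loading, apparent linkage is 1 − (nonreduced monomer ÷ reduced monomer). I would report the wild-type minimum, the ratio and the mutant value, noting that the mutation may stabilise a transient bond.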